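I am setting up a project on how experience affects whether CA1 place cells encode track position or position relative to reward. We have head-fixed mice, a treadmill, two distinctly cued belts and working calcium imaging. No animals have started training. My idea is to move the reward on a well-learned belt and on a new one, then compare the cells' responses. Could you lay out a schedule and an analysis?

Build the schedule around three tests, including one on the second belt after it has become familiar. With only your two, novelty and environment order change together. CA1 can turn mostly goal-referenced in a second environment with the same task and retain that bias despite matched practice.

The evidence for this is narrow and does not establish permanence. In virtual reality, spatial coding can persist with only a small rise in goal coding. Nobody knows why labs differ, so treat this plan as a check of your own preparation.

1. Train with a fixed reward, counterbalance the starting belt, and log laps.
2. Test the first belt before the mouse ever touches the second. A later return may not recover this baseline.
3. Test the second belt on first exposure.
4. Test it again when its lap count matches the first belt's. This matters most, since movement back toward baseline supports novelty and a sustained bias supports history. Never merge the belts into one familiar condition.
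5. Retest controls on the first belt on the same schedule to capture time and repeated moves. If you can afford separate cohorts, make each test an animal's first move.
6. In every test, record about 100 laps, move the reward half a belt, and record 100 more.
7. For cells with reliable fields in both blocks, compute d = min(|Δ|, L − |Δ|), where Δ is the peak displacement and L is belt length.
8. Set w where a fixed-reward session's shift histogram falls to chance, about 15 cm for a 180 cm belt. Cells are space-referenced if d ≤ w, goal-referenced if d ≥ L/2 − w, and otherwise intermediate.
9. Report all three fractions per mouse, as intermediates may approach half. Random remapping puts 2w/L in each referenced class.
10. Confirm without thresholds by correlating population vectors between blocks, aligned first to the belt and then to the reward. Also plot field locations, since goal-referenced fields may cluster after the reward on the first belt yet span the second.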